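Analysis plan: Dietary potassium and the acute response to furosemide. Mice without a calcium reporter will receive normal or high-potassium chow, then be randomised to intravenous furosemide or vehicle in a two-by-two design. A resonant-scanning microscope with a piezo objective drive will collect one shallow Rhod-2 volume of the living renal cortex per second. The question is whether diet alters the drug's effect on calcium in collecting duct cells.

Eligibility. Only kidneys loaded by distal tubular or adjacent interstitial micropuncture will be analysed. Piloting will begin with 100–200 µM Rhod-2 AM and a 30-minute wait. The simpler subcapsular route labels proximal tubules but leaves ducts virtually dye-free despite sulfinpyrazone, which could make all four groups appear unresponsive. Because this rests on limited, qualitative evidence, duct cytoplasm must visibly exceed that in uninjected regions in every animal. Obstructed ducts and damaged or punctate cells will be excluded.

Measurement. Each trace will be expressed as (F − background)/(F₀ − background), with F₀ taken between baseline peaks. Spontaneous excursions to about three times F₀ are expected in some cells, so the post-dose maximum will not define a response. Outcomes will be changes in mean signal and peaks per minute between equal pre-dose and post-dose windows.

Inference. Outcomes will be averaged per mouse and modelled on diet, treatment and their interaction, which is the primary test. Responder percentages will not be compared, since loading may be uneven.

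Interpretation. Terminal local ATP will check responsiveness. Luminal diameter will accompany every result, because furosemide increases flow, which can itself raise calcium.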